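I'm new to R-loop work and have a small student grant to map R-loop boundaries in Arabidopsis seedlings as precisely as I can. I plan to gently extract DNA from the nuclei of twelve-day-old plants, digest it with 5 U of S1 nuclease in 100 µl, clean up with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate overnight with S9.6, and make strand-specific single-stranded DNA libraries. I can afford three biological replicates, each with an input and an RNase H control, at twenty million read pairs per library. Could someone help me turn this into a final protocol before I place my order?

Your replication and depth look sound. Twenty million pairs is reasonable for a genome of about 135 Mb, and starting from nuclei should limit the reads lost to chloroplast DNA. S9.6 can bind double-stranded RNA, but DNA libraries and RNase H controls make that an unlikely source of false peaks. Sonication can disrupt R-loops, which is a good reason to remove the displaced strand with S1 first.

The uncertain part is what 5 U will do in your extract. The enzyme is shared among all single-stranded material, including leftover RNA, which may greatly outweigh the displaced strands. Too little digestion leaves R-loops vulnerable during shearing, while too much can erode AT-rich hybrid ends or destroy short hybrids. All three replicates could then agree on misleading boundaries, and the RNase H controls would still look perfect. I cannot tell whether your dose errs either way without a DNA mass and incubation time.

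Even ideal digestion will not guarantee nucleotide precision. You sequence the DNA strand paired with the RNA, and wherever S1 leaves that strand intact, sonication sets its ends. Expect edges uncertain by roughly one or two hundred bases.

Before tuning the dose, ask what shows that this enzyme cuts at the true junction at all. Nothing in your design has a known boundary, so nothing would tell you. The better enzyme cannot be picked from textbook specificities, and the answer rests on limited experimental evidence. S1 tends to give weaker enrichment and misplaced edges, even in brief digests, while mung bean nuclease preserves hybrids and marks their junctions more faithfully. S1 might work under other conditions, but finding them could exhaust your grant.

Order mung bean nuclease instead. Digest with 5 U in 100 µl overnight at 37 °C, a starting dose for TaKaRa enzyme, keeping DNA mass constant. Then extract, sonicate, immunoprecipitate and prepare your nine libraries as planned, looking for pileups of read starts above the random sheared ends.

Before committing the seedling samples, digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, immunoprecipitate and sequence it. Reads should begin at its known junction.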